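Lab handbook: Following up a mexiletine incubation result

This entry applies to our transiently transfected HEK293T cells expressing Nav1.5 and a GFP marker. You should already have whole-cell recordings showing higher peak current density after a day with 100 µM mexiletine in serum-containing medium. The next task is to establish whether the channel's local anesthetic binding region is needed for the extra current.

Make Y1767A your first mutant. Mexiletine's chronic enhancement disappears with this substitution but survives F1760A, the standard mutant for acute block. Using F1760A alone can therefore wrongly rule out the region.

1. **Prepare wild type and Y1767A, plus F1760A if affordable.** Modeling suggests that Y1767 can face the fenestration between domains I and IV and hydrogen-bond to neutral mexiletine, which seems too small to reach F1760 as well. For another drug, first review side-chain orientations, local structure quality, fenestrations and neutral forms, because contacts may differ.
2. **Set the sample size from pilot variance.** Gains may be only a few tens of percent. Confirm that wild type responds in any new preparation, since healthy adult mouse myocytes, for example, may not.
3. **Divide every transfection between mexiletine and vehicle for 24 hours.** This controls for batch differences in expression. Serum binds drug, so use free concentration = total concentration × unbound fraction.
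4. **Wash before recording.** Lingering block would conceal extra current.
5. **Use about 15 mM external sodium and hold near −140 mV.** Low sodium improves voltage control. Confirm full availability for each construct, because mutations can shift inactivation.
6. **Calculate drug/vehicle peak current density.** Expect values above one for wild type and F1760A, and close to one for Y1767A. Test the construct-by-treatment interaction with cells nested within transfections, because a nonsignificant mutant response does not itself establish a difference from wild type.
7. **Assess trafficking separately.** Current alone does not count channels. Stain for membrane Nav1.5, use brefeldin A to test for dependence on forward transport, and use cycloheximide to test for dependence on new synthesis.
8. **Report lost enhancement as support for a binding requirement.** The evidence is thin, binding has not been measured directly, and docking aimed at Y1767 is not independent confirmation. F1760A may retain some binding, and Y1767A may alter folding or gating, so check additional concentrations and baseline channel behavior.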